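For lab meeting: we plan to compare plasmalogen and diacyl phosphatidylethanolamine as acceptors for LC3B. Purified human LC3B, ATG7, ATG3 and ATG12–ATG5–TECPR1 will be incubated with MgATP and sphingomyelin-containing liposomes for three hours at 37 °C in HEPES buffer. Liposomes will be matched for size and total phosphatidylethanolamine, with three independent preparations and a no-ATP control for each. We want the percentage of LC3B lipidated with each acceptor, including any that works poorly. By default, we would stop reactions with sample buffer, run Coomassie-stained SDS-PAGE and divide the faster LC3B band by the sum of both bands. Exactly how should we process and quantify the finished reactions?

The two-band ratio works if the faster band is all lipidated LC3B and the two bands together contain all the LC3B. I need both to hold even for a poor acceptor.

Plasmalogen's vinyl ether is acid-labile, but the reaction is buffered near neutrality, and acidic staining comes after separation, when cleavage can't move a band. Both conjugates carry two hydrophobic chains, so I expect similar shifts.

The band's identity worries me more. In cell lysates, faster LC3B is normally the lipid conjugate. Here, purified enzymes spend three hours activating LC3B, possibly with little usable acceptor. Adenylated LC3B or side products could accumulate, and I recall that activated, unlipidated ATG8 proteins can run close to the lipidated form, though I'm unsure of that under these conditions. Such products would also vanish without ATP, so that control can't distinguish them. They could be most abundant precisely where lipidation is worst. LC3B attached to ATG7 or ATG3 could also be missing from the denominator.

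I therefore want physical evidence of membrane anchoring. I would stop each reaction on ice with EDTA in excess of magnesium, reserve a measured aliquot as total input, and immediately float the rest through a neutral Nycodenz gradient containing high salt to reduce peripheral binding. A trace of headgroup-labelled fluorescent lipid, included in all liposomes, would give the recovery. I would run input and floated fractions in reducing sample buffer on the same gel, alongside known amounts of LC3B spanning Coomassie's linear range.

The percentage lipidated is then 100 times the amount of faster LC3B floated, corrected for sampled volume and liposome recovery, divided by the total LC3B added. For each preparation, I would subtract the value from a complete ATP-containing reaction with sphingomyelin liposomes lacking any amine-bearing acceptor, processed identically. Signals indistinguishable from that blank get reported as below detection.

The default ratio carries a real risk of making a poor acceptor look competent, so I would use this flotation measurement for the comparison.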